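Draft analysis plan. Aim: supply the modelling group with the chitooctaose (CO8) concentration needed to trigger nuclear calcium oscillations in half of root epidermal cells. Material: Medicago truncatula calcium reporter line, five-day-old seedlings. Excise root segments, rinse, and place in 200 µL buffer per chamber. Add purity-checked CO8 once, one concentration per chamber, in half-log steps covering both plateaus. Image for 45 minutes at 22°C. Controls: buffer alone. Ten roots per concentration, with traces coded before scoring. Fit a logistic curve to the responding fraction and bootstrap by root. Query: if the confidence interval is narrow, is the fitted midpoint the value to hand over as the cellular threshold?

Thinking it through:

What would a narrow interval tell me? It would show that the midpoint is reproducible in these chambers. It would not show what the cells were exposed to.

Are the statistics a concern? I see little wrong there. The doses cover both plateaus, scoring is blind, and resampling by root respects the clustering of cells. Could excision cause false responses? The buffer control should reveal those. Could shorter oligomers contaminate the stock? The purity check makes that unlikely at the moment of addition.

Does the CO8 stay intact afterwards? That is my main doubt. The root is also a source of enzymes. Roots carry chitinases in their walls and secrete them, and wounding or chitin exposure can induce more. Rinsing removes some, but it neither strips the walls nor stops secretion. A single dose then sits with that tissue in 200 µL for 45 minutes.

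What would cleavage do? It would lower the CO8 concentration, especially at the root surface. That would make the cells seem less sensitive. But it would also release shorter chains such as CO4, which themselves trigger nuclear calcium oscillations in Medicago. Some responses could therefore come from the products. I cannot be sure of the size or even the direction of the bias. Every chamber would share it, so the bootstrap would not expose it.

How could I find out? I would measure CO8 and shorter oligomers by mass spectrometry in bath samples over time, near the midpoint dose, with and without roots. I would also repeat the doses around the midpoint under continuous flow of fresh CO8. An intact bath and an unchanged midpoint would make serious distortion unlikely.

So I would not yet hand this over as the cellular threshold. I consider breakdown a substantial risk, though not a certainty. Report it as the applied concentration giving half response in this assay, and give the modellers the flow estimate if the two differ.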